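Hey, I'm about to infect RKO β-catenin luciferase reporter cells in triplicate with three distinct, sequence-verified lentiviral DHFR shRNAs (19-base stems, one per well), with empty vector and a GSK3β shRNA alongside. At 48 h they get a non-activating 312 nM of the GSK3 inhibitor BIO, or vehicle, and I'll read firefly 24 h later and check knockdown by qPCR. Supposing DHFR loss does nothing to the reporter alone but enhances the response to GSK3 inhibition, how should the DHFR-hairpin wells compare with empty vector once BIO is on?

Let's follow the signal from hairpin to photon. The virus integrates, the hairpin is processed, and its guide strand cuts DHFR mRNA, but it could also repress other transcripts through its seed. Could that produce our enhancement? For one hairpin, it could. Three distinct sequences should have largely different off-targets, though, so all three would have to hit something that sensitises cells to BIO by coincidence. That is unlikely, especially if the effect follows knockdown.

Next, losing the mRNA leaves existing DHFR protein behind, and qPCR won't see it. We need decay and cell division to clear it. RKO cells divide roughly daily, so by the 48 to 72 h treatment window we should have substantial, though incomplete, depletion. Leftover enzyme could shrink the effect in a weak hairpin, but wouldn't reverse it.

Now we add BIO. At 312 nM it inhibits GSK3 partially, and enough β-catenin still goes to the proteasome to keep the reporter quiet. On your supposition, DHFR loss lets that same partial inhibition drive transcription, with 24 h being ample for luciferase to accumulate. Finally, we read light from the whole well, so slower growth after DHFR loss could cost us signal. To hide a severalfold induction, we would need severalfold fewer cells, which is unlikely with partial knockdown over three days and would be obvious in the vehicle wells.

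So with BIO on, we expect the DHFR-hairpin wells to read clearly above empty vector, probably with the best knockdown giving the most light. Empty vector with BIO should stay near baseline, as should the DHFR hairpins with vehicle. The GSK3β hairpin should also sensitise cells to BIO, confirming that the assay can see enhancement. Comparing each construct's BIO-to-vehicle ratio will cancel most of the growth difference.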